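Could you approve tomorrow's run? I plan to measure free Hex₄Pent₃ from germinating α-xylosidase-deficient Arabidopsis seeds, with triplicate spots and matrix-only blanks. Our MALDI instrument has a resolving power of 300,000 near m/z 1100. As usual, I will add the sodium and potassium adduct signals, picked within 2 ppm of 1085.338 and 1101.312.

Matrix peaks might worry a reviewer, but your blanks will reveal those. More interesting is your reliance on mass for identity, since different species giving one reading tend to be taken for the familiar one. A six-subunit protein, for instance, can leave a sizing column just where four subunits were expected.

Your seeds can contain plenty of oxidized sugar, whose sodium adduct at 1101.333 passes for the potassium adduct on routine MALDI-TOF and normally calls for negative-mode LC-MS/MS. That confusion requires the peaks to merge, however. They separate above a resolving power of about 50,000, and you have six times that. The oxidized ion lies 19 ppm away, well outside your window. Run as planned, and report the sum as unmodified Hex₄Pent₃.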